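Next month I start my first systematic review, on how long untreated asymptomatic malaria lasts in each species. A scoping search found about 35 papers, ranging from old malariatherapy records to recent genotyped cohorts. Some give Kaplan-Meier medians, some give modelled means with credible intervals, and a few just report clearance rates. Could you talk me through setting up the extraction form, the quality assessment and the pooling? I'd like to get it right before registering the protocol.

Define duration first, and expect to pool only a few subsets. I'd use mean blood-stage duration per clone, with time to parasite negativity as a secondary outcome.

1. Extract one row per estimate, linked by cohort, since the malariatherapy and Garki data have been reanalysed repeatedly. Record species, age, transmission intensity, detection limit, genotyping and number of loci, sampling interval, follow-up, treatment, incident or prevalent infection, relapse handling, model, and estimate type with its uncertainty. Pilot on five varied papers with two independent extractors.

2. Assess quality by domain with an adapted QUIPS or JBI cohort checklist, without a total score. Focus on missed detections, reinfection mistaken for persistence, unknown onset, and censoring at treatment. Single-locus vivax models can also split long infections into short ones joined by relapses. Unless they recover long durations in simulation, treat their estimates as probable lower bounds, however narrow the intervals. These alone can't show that vivax clears faster than falciparum.

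3. Convert to means where defensible. With constant clearance, the mean is 1/rate or the median divided by 0.693. Approximate the log-scale standard error as the difference between the logged 95% limits divided by 3.92.

4. Pool log durations by species using random effects (REML with Hartung-Knapp intervals in metafor), counting each cohort once. Report the vivax lower bounds on their own. Keep malariatherapy separate, as those infections were induced and usually symptomatic. With fewer than about five comparable cohorts, I'd show an unpooled forest plot and follow SWiM guidance.

5. Prespecify sensitivity analyses dropping converted estimates and studies at high risk of bias. Write the protocol to PRISMA-P and register on PROSPERO before extraction.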